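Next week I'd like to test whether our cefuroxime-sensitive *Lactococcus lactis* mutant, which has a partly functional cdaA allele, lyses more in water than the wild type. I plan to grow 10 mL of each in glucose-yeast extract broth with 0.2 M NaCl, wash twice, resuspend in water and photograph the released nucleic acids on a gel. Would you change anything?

Leave the NaCl out of both main cultures. Your mutant will lyse less after salted growth, despite the two washes, and you could overlook the very defect you want to show.

Grow both strains in plain glucose-yeast extract broth to an OD600 of about 0.5. Wash the cells from 1.5 mL, suspend them in 100 µL of pure water, spin within 1 minute and load 20 µL of supernatant. Expect brighter bands from the mutant. Make that pair your main comparison, and run one salt-grown mutant sample beside it as a rescue control.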